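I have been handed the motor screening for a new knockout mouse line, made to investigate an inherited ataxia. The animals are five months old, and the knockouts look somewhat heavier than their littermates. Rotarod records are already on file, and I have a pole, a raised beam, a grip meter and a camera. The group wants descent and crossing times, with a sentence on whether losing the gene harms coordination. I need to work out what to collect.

A completion time reflects how an animal got to the end, and losing control can get it there sooner. Among Huntington's models, BACHD mice can beat wild-types on pole and beam from 2 to 12 months, and young N171-82Q mice can on the pole, although both have rotarod deficits. Yet heterozygous zQ175 mice tend to descend slowly at six months. So I cannot infer my direction from the rotarod. Those patterns come from one lab, others' results are mixed, and they may not transfer to ataxia.

1. I will pilot this line, at this age, on each task, and plan two-sided tests.

2. I will place mice head-up on a rough rod, 15 mm wide and 80 cm long. They will train one day and be tested the next, with five trials at least 30 minutes apart.

3. From video, I will score starting latency, turning time and total time, and count slides, falls and beam slips. This matters most, because without the errors I cannot tell an agile mouse from one that cannot brake.

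4. If I average the four shortest trials, I may favor slides. I will therefore also analyze controlled descents alone and report exclusions by genotype.

5. To check whether size explains any gap, I will repeat the comparison using only knockouts within two standard deviations of mean wild-type weight.

6. I will set the times beside rotarod performance, slips, climbing frequency and grip strength divided by body weight. Raw grip could flatter the heavier animals.

If the knockouts are quick but make more errors, my sentence will say that their control is impaired. If they are slow and make more errors, it will say the same. If only their times differ, I will report that difference and leave its cause open.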